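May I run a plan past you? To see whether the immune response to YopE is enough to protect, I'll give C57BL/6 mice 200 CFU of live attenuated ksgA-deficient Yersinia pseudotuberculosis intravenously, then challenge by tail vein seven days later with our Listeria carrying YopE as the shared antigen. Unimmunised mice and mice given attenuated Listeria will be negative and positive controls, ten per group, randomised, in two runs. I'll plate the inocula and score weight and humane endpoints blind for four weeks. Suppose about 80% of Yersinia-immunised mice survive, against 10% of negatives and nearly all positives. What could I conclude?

I start by asking what the vaccine does besides supplying YopE. It is a live, systemic infection, and seven days after injection the attenuated Yersinia are probably still in the spleen and liver. Their presence recruits monocytes and drives interferon gamma and TNF, leaving macrophages activated. Listeria injected by tail vein land in those same organs, and activated macrophages are particularly good at killing them.

Could that account for 80% survival against 10%? Listeria survival curves are steep, so a roughly tenfold reduction in the effective challenge could be enough. That is well within reach of nonspecific resistance during an ongoing infection. YopE-specific T cells may also be expanding by day seven, but I could get this result without any contribution from them.

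The controls don't separate these explanations. Unimmunised mice lack both the inflammation and the YopE response, while Listeria-immunised mice only show that protection is achievable.

I would conclude that recent Yersinia immunisation protects against this challenge, but not that the YopE response is sufficient. I'd add Yersinia-immunised and naive groups challenged with a matched Listeria lacking YopE, and at day seven I would expect substantial protection against that strain too. I'd also move the challenge to roughly six to eight weeks or later, after confirming Yersinia clearance. Protection confined to the YopE-bearing strain would then show antigen specificity, and protection after immunisation with YopE alone, against an adjuvant control, would test sufficiency directly.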